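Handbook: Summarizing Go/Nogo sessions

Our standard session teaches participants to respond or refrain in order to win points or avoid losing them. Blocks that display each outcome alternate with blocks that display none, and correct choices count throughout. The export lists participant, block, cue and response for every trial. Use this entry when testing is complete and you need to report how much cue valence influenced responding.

1. Keep block types apart. Withholding feedback can enlarge Pavlovian bias by roughly two-fifths, which pooling would hide. That size is tentative, so estimate your own.
2. For each type, calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from percent correct. Overall accuracy is no substitute, because it can improve while bias grows.
3. Plot all four conditions. Responses should decline chiefly for loss cues, hurting go-to-avoid and helping nogo-to-avoid.
4. Report both reduced perceived control and greater caution as possible causes, because this score cannot distinguish them.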